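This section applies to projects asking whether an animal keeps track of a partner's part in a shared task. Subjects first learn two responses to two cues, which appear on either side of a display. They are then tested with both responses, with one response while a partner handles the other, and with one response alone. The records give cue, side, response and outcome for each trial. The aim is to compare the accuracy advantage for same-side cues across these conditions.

Establish that subjects withhold selectively before interpreting the solo condition. After two-choice training, an animal may use its remaining response on every trial. Balanced trials then yield 50% at both compatibility levels, so the usual comparison favors a social explanation through arithmetic alone.

1. List absolute accuracy, go response rate (H) and no-go response rate (F) by animal and condition, including joint and partner-present sessions. With equal trial frequencies, accuracy is (H + 1 − F)/2. This step matters most, because difference scores hide the failure. Two rates near one mean an uninformative control. Selective subjects need no retraining.
2. Otherwise, teach go/no-go with central cues, which keep location out of the lesson. Move from forced-correct trials to trials permitting errors, and reward correct responding and withholding alike.
3. Extend withholding gradually from about one second to the whole test window. Require 80% in two consecutive 40-trial blocks per increase, so that each delay is mastered.
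4. Begin sessions with a refresher, requiring eight correct out of ten. Verify that H clearly exceeds F in the test itself, since old habits can return.
5. Counterbalance solo sessions with and without payment for withholding. Paid withholding mirrors joint sessions in which either animal's correct response feeds both.
6. Compare compatibility effects using a binomial mixed model. Ideally, collect all conditions after training so that experience is comparable.
7. Limit the claim. An effect in a valid solo task shows that a partner is unnecessary, while one confined to pairs needs a matched nonsocial control to exclude spatial referencing. A failed control without retesting cannot establish co-representation, nor does it show its absence.

Findings vary between laboratories, and support for retraining is limited, so verify the outcome in your colony. Earlier training may carry over, and joystick direction might contribute, so consider a single button.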